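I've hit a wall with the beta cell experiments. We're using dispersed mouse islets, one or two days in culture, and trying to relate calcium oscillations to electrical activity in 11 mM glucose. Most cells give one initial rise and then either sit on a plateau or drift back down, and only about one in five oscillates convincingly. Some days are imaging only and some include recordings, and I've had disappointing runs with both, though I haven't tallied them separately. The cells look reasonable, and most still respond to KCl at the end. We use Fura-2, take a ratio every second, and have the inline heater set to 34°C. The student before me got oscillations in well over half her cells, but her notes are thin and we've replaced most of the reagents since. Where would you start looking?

I'd start with how far you're dispersing the islets. Single mouse beta cells are often irregular or sit on a plateau in 11 mM glucose, while coupled clusters oscillate much more reliably. Your predecessor may have chosen clusters, or your new enzyme may digest harder. Ask her or check her images, then digest briefly enough to leave clusters of ten or more cells.

On an imaging-only day, compare single cells, clusters and intact islets from one preparation. Record for at least 30 minutes, since slow oscillations take several minutes per cycle. If only the singles fail, you have your answer.

If everything struggles, measure the temperature beside the cells, which can be several degrees below the heater setting, and bring it to 35 to 37°C. Next, reduce dye and UV exposure, using about 1 µM Fura-2 AM for 30 minutes and a ratio every three to five seconds. Then remake the solutions, checking for about 2.5 mM calcium, and compare your medium and serum with hers. RPMI with 11 mM glucose is usual. Try 8 mM glucose on plateauing cells, and remember that a KCl response doesn't establish healthy glucose metabolism.

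Tally the two kinds of day separately as well. If patched cells fare worse, use perforated patch with amphotericin B, because whole-cell dialysis disrupts the metabolism driving the oscillations.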